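Calling a label "specific" summarizes a search, and every search leaves places out. Whatever carries the label in those places will later be mistaken for the real target.

Hearing researchers encounter this with the synapsin promoter, a stretch of DNA used to restrict gene expression to neurons. Delivered into a newborn gerbil's cochlea, it can also work in sound-sensing inner hair cells, perhaps owing to the high local dose. Standard thin slices include so few that this is easily missed.

Developmental biologists encounter it with cxcr4b, a gene used to find the cells that build the zebrafish brain's paired habenulae. Neurons in the adjacent pineal express it as well, and early on they supply two convincing patches even when the sought cells are missing.

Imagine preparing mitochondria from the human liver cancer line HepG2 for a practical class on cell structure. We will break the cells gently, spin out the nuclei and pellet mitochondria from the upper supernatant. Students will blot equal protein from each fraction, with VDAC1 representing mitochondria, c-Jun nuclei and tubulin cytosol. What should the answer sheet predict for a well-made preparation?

The exercise gives each label exactly one home, so any second home will be read as misplaced material. For c-Jun, the nucleus is the advertised location, as neurons and habenulae were above. Mitochondria turn out to be the counterpart of the hair cells and pineal, a fact that no analogy could supply. Expect a mitochondrial c-Jun band, probably stronger than the cytosolic one. Careful students would conclude that they had botched the separation.

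Both c-Jun and the related Jun-D are present in HepG2 mitochondria, so finding them there is no proof of nuclear contamination. Have the class probe for histone H3, a building block of chromosomes, using 15–20 µg per lane and a 0.2 µm membrane to retain this small protein. The answer sheet should predict strong H3 in nuclei, and a mitochondrial lane with enriched VDAC1, faint tubulin and little or no H3, whatever c-Jun shows.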